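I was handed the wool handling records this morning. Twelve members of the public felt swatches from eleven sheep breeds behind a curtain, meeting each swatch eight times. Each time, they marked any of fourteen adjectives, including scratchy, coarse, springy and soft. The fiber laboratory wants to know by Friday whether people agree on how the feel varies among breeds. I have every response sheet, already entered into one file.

I should build each handler's own set of distances between breeds and correlate those sets. Nobody taught these people a common vocabulary, so the wool that one calls "scratchy" another may reliably call "coarse." Matching adjective to adjective would penalize them for that. Could I just remove each adjective's baseline? No, because their responses would still vary in separate columns.

So I need twelve breed-by-adjective tables of proportions. I will center each without standardizing, keep its principal components up to 95% of the variance, and calculate Euclidean distances between breeds. That leaves 55 distinct distances per handler, with no diagonal. My headline figure will be the average Pearson correlation between handlers' lists, and the adjective correlation will show how much language they share.

Eight repeats could be noisy, so I will compare distances from random halves of each person's trials before interpreting a low figure as disagreement. A high figure might reflect only fine wools versus carpet wools, so I will also look within those groups. I can then tell the laboratory whether people find the same breeds relatively alike.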